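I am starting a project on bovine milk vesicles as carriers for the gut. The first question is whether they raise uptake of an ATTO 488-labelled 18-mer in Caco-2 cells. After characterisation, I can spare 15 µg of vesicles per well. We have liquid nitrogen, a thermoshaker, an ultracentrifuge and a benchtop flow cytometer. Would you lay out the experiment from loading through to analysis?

The standard route is to load, ultracentrifuge off the unincorporated oligo and apply the resuspended pellet. Its weakness is that, at 15 µg, that one spin can cost you practically the whole vesicle-associated signal. Poor pellet recovery is the likely reason, though cargo may also escape. Either way, a functioning carrier would read as a failure. Keep the free oligo in the sample and measure what it contributes.

1. For each well, mix 15 µg of vesicles and 1 nmol of oligo in 20 µL of Opti-MEM. The small volume keeps the oligo at 50 µM, which favours loading.
2. Run three cycles of liquid-nitrogen freezing, 10 minutes at −80 °C, thawing at 25 °C and 10 minutes of shaking at 700 rpm.
3. Add all 20 µL directly to roughly 100,000 cells in 230 µL of medium made with vesicle-depleted serum.
4. Treat comparison wells with 1 nmol of oligo in the same buffer, also at 4 µM final. Match what you put in, since most of it probably never associates with vesicles.
5. Reserve some cells for no treatment and some for lipofection.
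6. Incubate for four hours, as doubling this usually gains little. Wash and detach the cells, then run the cytometer.
7. Calculate vesicle-dependent signal as loaded-mixture fluorescence minus free-oligo fluorescence. State the percentage of positive cells too.

Natural vesicles may give only a modest increase, so titrate toward 50 µg if necessary. Even a clear increase does not show that oligo was encapsulated or reached the cytosol.

Test loading on a parallel sample captured with 4 µm aldehyde/sulfate latex beads, washed gently, making sure oligo by itself gives no bead signal. The warning about spinning rests on limited data, so use those beads before and after any cleanup you consider. If free oligo enters easily or you must quantify loading, scale up, purify and verify recovery.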